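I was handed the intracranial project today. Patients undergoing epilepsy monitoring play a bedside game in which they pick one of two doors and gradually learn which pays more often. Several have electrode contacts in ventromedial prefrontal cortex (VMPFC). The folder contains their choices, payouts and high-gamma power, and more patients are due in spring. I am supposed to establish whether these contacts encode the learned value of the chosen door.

Ordinarily I would regress power on chosen value from a Q-learning fit, but that would credit value with anything that rises alongside it. Patients grow surer as a door proves good, and VMPFC activity also follows confidence. Electrodes do nothing to remove that overlap, and nobody asked these patients how sure they were.

So the spring version needs a question on every trial, between choice and payout: "How likely is it that you picked the better door, from 50% to 100%?" I'll randomise where the slider starts.

I must check that my learning model reproduces the learning curves, since sloppy values would hand confidence an unfair win. Then I'll z-score value and confidence within patient and run, making their slopes comparable, and enter both in one regression on pre-choice power without orthogonalising. Using anatomically selected contacts, I'll average slopes per patient, test each against zero and run a paired comparison.

If value holds up, I can claim coding beyond confidence. If it fades, I still can't declare it absent, because ratings might capture internal value better than my model does.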